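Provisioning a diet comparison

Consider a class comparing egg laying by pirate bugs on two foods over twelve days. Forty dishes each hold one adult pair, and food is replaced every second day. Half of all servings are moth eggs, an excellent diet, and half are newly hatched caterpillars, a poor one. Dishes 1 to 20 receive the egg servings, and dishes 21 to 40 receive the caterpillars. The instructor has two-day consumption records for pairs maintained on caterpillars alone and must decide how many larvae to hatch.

The standard calculation multiplies consumption per period by the number of periods and the number of pairs. It holds whenever the experimental predators will be fed as the reference predators were.

An important exception arises when the same individuals move between rich and poor food at short intervals. A bug recently fed on eggs can largely wait out two days of caterpillars and may eat only about a third of the usual number. In this class, however, each dish keeps one food throughout. The pairs receiving caterpillars get no eggs during the exercise, so the caterpillar-only records apply directly. Discounting them would risk running short of prey.

First, obtain the mean number eaten per pair in two days, B, using records for larvae of the same size at a similar temperature.

Second, calculate expected consumption. Twenty pairs feeding for six periods will eat about 120 × B larvae if all survive.

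Third, choose a serving size, N, comfortably above the highest normal two-day consumption. Some live larvae should remain at every change, or the counts will reflect the supply more than the appetite.

Fourth, add predator-free dishes with the same serving to measure escapes and background deaths. With four such dishes, each change requires 24 × N larvae, and the whole exercise requires 144 × N.

Fifth, arrange six staggered hatches so that every serving contains larvae of the same age. Divide the number needed at each change by the colony's usual proportion of eggs yielding usable larvae to find how many eggs to set aside.

Finally, have students count surviving larvae and record predator deaths at every change, correcting removal for losses in the predator-free dishes. If any dishes are emptied, raise N for all dishes receiving caterpillars. Consumption should settle near B, and the hatching schedule should be built on that full rate plus the surplus.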